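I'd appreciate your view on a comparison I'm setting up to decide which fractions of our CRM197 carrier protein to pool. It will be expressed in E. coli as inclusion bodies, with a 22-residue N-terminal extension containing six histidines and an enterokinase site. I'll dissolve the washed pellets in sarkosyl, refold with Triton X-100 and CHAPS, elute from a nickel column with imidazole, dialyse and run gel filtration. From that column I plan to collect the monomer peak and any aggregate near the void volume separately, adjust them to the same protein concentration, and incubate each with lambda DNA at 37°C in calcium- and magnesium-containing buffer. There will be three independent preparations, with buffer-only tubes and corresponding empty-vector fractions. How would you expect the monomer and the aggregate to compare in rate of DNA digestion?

I'd expect the monomer to digest lambda DNA faster per microgram, with the aggregate slower or nearly inactive, though I wouldn't put a number on the difference.

The calcium- and magnesium-dependent nuclease activity attributed to CRM197 should need a properly folded, accessible protein. After refolding from inclusion bodies, the monomer peak is where that form is most likely to be. Material near the void volume is usually misfolded, and even its folded domains may be buried and hard for a long DNA molecule to reach. At equal protein concentration, it should offer fewer working sites.

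Could the uncleaved tag interfere? It might shift the absolute activity relative to untagged CRM197, but both fractions carry the same short extension, and it would have to selectively disable the monomer to reverse their order. I see no reason to expect that, so I wouldn't add a cleavage step for this comparison.

On a gel time course, the intact lambda band should turn into a smear of progressively smaller fragments earlier with the monomer. Compare early time points, before either reaction runs to completion. The buffer-only tubes should stay intact, and the empty-vector fractions will show how much digestion to attribute to host nuclease background.

If that ranking holds in all three preparations with quiet controls, I'd pool the monomer peak and leave out the void material and the shoulder between them.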